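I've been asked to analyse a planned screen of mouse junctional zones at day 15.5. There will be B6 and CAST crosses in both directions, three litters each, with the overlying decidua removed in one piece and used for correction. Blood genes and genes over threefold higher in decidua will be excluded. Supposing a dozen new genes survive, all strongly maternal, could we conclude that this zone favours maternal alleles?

Strain-specific regulation is the obvious worry, but it follows the strain, and crossing both ways separates it from parental origin.

I'm less comfortable that the sample is defined by a cut along a boundary where two tissues intermingle. Material carried across such a boundary gets reported as intrinsic, and subtracting a reference helps only if the reference matches it. I remember that loose pigment on purified photosystems can survive subtraction of one spectrum from another and pose as a change within the complex.

For me, the loose pigment would be maternal cells in direct contact with trophoblast. They can only add maternal reads. Since validated imprinted genes run in both directions, twelve maternal newcomers should make me more suspicious. We might announce a fetal property that belongs to the uterus.

The threefold filter wouldn't rescue us. Those contact cells are probably too small a part of the decidua for their genes to stand out, so the correction could succeed globally and fail at exactly these loci. I could conclude only that the tissue is maternally biased, with imprinting neither shown nor disproved.

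I'll request in situ hybridization for the survivors, followed by allele counts in junctional zone cells of confirmed fetal genotype. Until those counts exist, the genes stay out of our imprinting totals.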